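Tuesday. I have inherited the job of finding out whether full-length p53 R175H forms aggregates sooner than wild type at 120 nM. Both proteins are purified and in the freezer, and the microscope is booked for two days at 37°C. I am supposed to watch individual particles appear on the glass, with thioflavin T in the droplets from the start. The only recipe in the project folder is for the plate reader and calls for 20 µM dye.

That would be nearly 170 dye molecules per protein throughout assembly. Even 10 µM can inhibit p53 aggregation, so I could undercount both variants. I only need enough to see particles, so I'll start both at 1 µM and average frames if they look dim. I can't assume that is harmless in my buffer. First I'll grow droplets with 0, 0.5, 1, 5 and 10 µM, match their dye levels at the end, and compare counts, areas and intensities. I'll keep the lowest dose that works live and agrees with the zero-dye droplet.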